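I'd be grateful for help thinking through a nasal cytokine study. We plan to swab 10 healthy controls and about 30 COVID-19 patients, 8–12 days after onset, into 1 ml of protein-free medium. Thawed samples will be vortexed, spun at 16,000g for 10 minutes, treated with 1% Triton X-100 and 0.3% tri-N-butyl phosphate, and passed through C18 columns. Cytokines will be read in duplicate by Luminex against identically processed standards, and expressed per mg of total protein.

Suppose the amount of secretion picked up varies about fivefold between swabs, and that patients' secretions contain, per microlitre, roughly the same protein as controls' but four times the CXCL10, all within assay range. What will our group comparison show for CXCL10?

Let's write down what each swab gives us. CXCL10 and total protein both scale with the volume of secretion collected, so dividing one by the other cancels the fivefold variation in pickup. The protein-free medium adds no protein to that denominator.

Could infection distort the denominator through plasma leakage or extra mucus? It would take about four times as much protein in patients' secretions to erase our difference. Here the protein per microlitre is roughly equal, so that concern falls away.

Next we consider processing. The spin may remove some mucus-bound CXCL10, and C18 can retain protein along with the detergent. Identically processed standards correct shared losses, though perhaps imperfectly if their matrix differs. To change our comparison, recovery would have to differ substantially between groups, which is unlikely with similar protein loads and identical handling. We should use a detergent-compatible protein assay with a processed medium blank, so that background doesn't distort the lightest swabs.

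We should therefore see roughly fourfold higher CXCL10 per mg of protein in patients than in controls. Individual values will still scatter, but normalisation will remove most of the swab-related variation, and the group difference will reflect the real difference in their secretions.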